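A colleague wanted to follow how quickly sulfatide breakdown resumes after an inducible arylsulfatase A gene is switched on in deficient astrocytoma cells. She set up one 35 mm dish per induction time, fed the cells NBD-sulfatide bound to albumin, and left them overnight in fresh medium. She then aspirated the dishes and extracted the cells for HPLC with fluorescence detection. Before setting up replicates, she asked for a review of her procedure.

Two steps cost her signal, whichever detector she uses. Albumin delivers only about a quarter to a third as much sulfatide as FuGENE HD, a cationic reagent that probably complexes this anionic lipid as it does DNA. She should take up 5 nmol NBD-sulfatide in 1.5 µL methanol, combine it with 1.5 µL FuGENE HD, and add that to each dish. Evidence for the gain is narrow, so she should retain albumin dishes as a check. After loading for 6 hours, washing and chasing for 18, she must extract the medium. Aspirating it discards most of the fluorescent products.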